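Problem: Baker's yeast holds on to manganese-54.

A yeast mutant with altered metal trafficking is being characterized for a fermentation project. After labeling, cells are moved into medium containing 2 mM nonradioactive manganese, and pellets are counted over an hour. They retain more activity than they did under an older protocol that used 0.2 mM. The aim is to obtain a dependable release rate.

Suspect manganese overload, which can inhibit cells and dilute their internal tracer. Adding more could slow release further. Find the concentration that halves this mutant's growth, then test several chases starting near a tenth of it, keeping a large excess over tracer. Measure total cellular manganese by ICP-MS before and after each, because counts miss unlabeled metal. If retention rises while total manganese soars, lower the dose and do not infer reduced total export. This reasoning rests on limited evidence for bacterial zinc, so let those measurements confirm it in yeast.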